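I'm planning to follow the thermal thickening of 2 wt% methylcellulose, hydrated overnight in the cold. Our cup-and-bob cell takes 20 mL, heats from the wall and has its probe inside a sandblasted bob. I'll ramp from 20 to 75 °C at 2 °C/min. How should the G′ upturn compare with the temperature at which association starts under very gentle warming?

Your probe sits downstream of the material in the flow of heat. Anything so placed can report a temperature that the material has already passed, increasingly so as heating quickens.

For you, that would pull the apparent upturn down, as can happen with poly(N-isopropylacrylamide), plausibly for this reason. However, methylcellulose associates slowly, which pushes the upturn up on fast ramps. The two could even cancel and pass for equilibrium. Findings vary between labs, and for your polymer a low reading is only a suspicion.

So don't assume that the fast value is an upper limit. Measure fresh aliquots at several rates from 2 down to 0.2 °C/min, using a thermocouple in the liquid to separate thermometer error from kinetics. Keep only values from the range where slowing makes no further difference, going slower if necessary. The upturn may mark association before any gel exists, so claim gelation only where tan δ is independent of frequency.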